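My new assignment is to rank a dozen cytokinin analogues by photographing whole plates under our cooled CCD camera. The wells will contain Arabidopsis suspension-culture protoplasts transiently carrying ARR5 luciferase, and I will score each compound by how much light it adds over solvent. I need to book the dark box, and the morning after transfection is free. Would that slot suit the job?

The usual routine is to transfect today and image tomorrow, but by then solvent wells are brighter and cytokinin adds little, possibly through luciferase build-up. A camera will record that loss just as a luminometer would. I should begin imaging about six hours after transfection. The reporter's response is modest even then, so I will combine 3 µg of it with 1 µg of ARR2 plasmid for a gain of roughly sevenfold or more. Any later search for inhibitors needs wells without ARR2 too, since it conceals some. I am booking the afternoon and night of transfection day.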